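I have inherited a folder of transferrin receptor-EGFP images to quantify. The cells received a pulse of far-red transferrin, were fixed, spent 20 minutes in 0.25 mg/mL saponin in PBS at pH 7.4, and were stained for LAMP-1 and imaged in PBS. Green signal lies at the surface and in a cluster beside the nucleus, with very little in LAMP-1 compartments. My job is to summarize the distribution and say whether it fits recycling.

Can I trust the low lysosomal signal? I would hesitate if the cells had only been fixed, since GFP in acidic compartments can stay hidden even with neutral buffer outside. These were opened with saponin and imaged at neutral pH, so trapped acid is not a concern.

I will segment the LAMP-1 compartments, subtract background and calculate their share of each cell's GFP as usual. I will report little detectable GFP there in permeabilized cells, consistent with this receptor's normal recycling, although the images do not measure return to the surface directly.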